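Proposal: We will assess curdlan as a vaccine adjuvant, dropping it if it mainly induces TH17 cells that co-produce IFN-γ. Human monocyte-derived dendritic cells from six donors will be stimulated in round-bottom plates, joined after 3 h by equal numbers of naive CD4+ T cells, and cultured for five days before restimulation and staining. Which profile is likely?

Review: This design judges a stimulus by letting one cell instruct another almost immediately. Any restraining signal that must first be built will miss the start of that exchange, and its later arrival may not undo the response.

Here the restraint is probably TGF-β, whose activation depends on an integrin that appears around 8 h after dectin-1 stimulation. Expect roughly three quarters of IL-17+ cells to make IFN-γ, despite the five days together. You would therefore drop curdlan, although 48 h of priming gives only about a fifth.

The priming interval can invert this profile, so I ask for two additions. Run a 48 h arm and unstimulated controls from the same donors. Also supplement some 3 h co-cultures with active TGF-β1 at 20 ng/ml, which should bring them close to the 48 h value if the explanation holds. Attribute no phenotype to curdlan until both comparisons are in.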